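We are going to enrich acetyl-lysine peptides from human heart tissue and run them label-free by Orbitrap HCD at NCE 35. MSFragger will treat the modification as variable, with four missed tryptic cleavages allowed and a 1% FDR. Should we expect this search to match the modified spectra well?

Blocked trypsin sites are the common worry, but four missed cleavages leave ample room for them. Your plan also combines hard fragmentation with a search for an attached group. When the group breaks away, intact candidates explain few peaks and probably raise the required score. For serine and threonine phosphorylation at this energy, labile offsets alone therefore outperform both variable and hybrid searches.

For that to apply, the group has to leave readily. Acetyl is joined to lysine by a stable amide bond, and largely remains on the backbone fragments in HCD. Your search will predict the ions that are really there.

Expect it to work well, and proceed as planned. Enter 42.01057 as a variable modification on lysine, score the normal b and y ions, and filter to 1% FDR.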